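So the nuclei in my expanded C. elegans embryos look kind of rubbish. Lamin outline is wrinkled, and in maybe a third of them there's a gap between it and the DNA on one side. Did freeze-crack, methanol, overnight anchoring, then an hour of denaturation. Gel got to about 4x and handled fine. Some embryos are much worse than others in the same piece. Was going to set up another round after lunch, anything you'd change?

I'd change the fixation first. Methanol can shrink nuclei and pull chromatin away from the lamina, and uneven freeze-cracking would explain why neighbouring embryos differ. Split today's batch between your usual method and a brief methanol dip, about two minutes at -20 °C, followed by 15 to 20 minutes in 4% formaldehyde in PBS. Use a sparse layer of embryos and minimal liquid so they crack evenly, and never let them dry.

The other good candidate is uneven expansion, from leftover eggshell or incomplete denaturation, which a healthy 4x gel doesn't exclude. Cut each new gel in half and compare your usual hour with two hours at 95 °C, especially as formaldehyde makes samples tougher. If the bad embryos are still conspicuously small or pinched, try chitinase before gelling.

The quickest way to tell is to stain a fixed, unexpanded slide from each condition for lamin and DNA. Wrinkles and gaps already there point to fixation, while smooth nuclei point to the later steps. Before starting, check in your existing images whether the worst embryos are also the smallest, which would favour poor expansion.

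Compare similar stages and score interphase nuclei only, because condensing chromosomes and a deforming lamina can look like this quite normally around mitosis.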